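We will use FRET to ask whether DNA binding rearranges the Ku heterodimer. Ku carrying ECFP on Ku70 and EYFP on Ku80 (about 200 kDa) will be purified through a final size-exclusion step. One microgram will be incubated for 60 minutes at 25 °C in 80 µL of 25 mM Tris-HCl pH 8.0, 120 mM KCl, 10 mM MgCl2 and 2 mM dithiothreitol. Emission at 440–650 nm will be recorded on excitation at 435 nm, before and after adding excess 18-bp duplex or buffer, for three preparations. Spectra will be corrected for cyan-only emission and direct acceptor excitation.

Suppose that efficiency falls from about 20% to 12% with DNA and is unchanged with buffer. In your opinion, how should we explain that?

First I want to know how crowded the cuvette is. One microgram of a 200 kDa protein is 5 pmol, which in 80 µL is about 60 nM. That puts molecules roughly 300 nm apart, against a Förster radius of about 5 nm. During a donor lifetime of around 3 ns, Ku diffuses only about a nanometre. Appreciable transfer between freely moving heterodimers would need near-millimolar concentrations, so collisions cannot supply the signal.

Could DNA instead be dispersing clusters? A large share of the protein would have to be associated to account for eight percentage points. The fluorescent proteins dimerise only at roughly 100 µM, over a thousand times this concentration, and size exclusion has removed existing aggregates. Substantial, reproducible reaggregation in dilute, reducing buffer at 25 °C seems unlikely. An 18-bp duplex also accommodates essentially one Ku, so it won't line heterodimers up together.

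I also wonder whether the addition could simply dim the acceptor, since EYFP is sensitive to pH and chloride. But the solution is buffered at pH 8, chloride is already about 150 mM, and a small DNA addition should barely alter either. The duplex doesn't absorb at these wavelengths, and the unchanged buffer control covers dilution and repeated illumination.

Ku binds ends with roughly nanomolar affinity, so excess duplex should occupy most of it quickly, and its extensively intertwined subunits will stay together. I would therefore explain the fall as a DNA-induced rearrangement within the heterodimer that changes the relative position of the tags. Assuming freely rotating fluorophores, going from 20% to 12% corresponds to roughly 6.3 nm becoming 7.0 nm. I would treat those distances as illustrative, because reorientation can contribute too, and the movement may involve the tagged ends or flexible domains while the DNA-binding ring stays much the same.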